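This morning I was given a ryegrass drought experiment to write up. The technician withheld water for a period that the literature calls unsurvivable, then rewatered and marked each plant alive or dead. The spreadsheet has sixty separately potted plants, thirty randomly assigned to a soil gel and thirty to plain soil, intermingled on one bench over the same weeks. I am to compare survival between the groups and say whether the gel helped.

Does anything depend on "unsurvivable" being true? It would if I had only a token control, since such labels can trace back to a single plant, and natural survivors would then be mistaken for rescues. But thirty randomized plants went through this very drought in plain soil. Their survival is measured directly, so the comparison holds whether or not the literature is right. I will do the ordinary analysis: tabulate living and dead plants by group, run Fisher's exact test, and report the counts with the survival difference and its confidence interval.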